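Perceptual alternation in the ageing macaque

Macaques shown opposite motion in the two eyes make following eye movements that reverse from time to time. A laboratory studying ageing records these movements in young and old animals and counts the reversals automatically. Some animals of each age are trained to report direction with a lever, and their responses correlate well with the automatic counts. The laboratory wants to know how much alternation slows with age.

Switch counts taken from optokinetic nystagmus tend to run high in slow switchers and low in fast ones. Correlation cannot reveal this, because it ignores scale and offset. Simply subtracting the age groups' means therefore probably understates the slowing.

A plausible account is M = hT + f. The measured rate M contains a fraction h of the true rate T, plus f false detections per minute.

To estimate these terms, plot automatic rates against lever rates for slow and fast animals of both ages, and draw the identity line. The fitted slope gives h and the intercept gives f. Lever errors also flatten the slope, so verify it with displays that physically reverse at known times.

Next, compare coefficients, blinks and tracking loss between ages, since extra false detections in the faster group could exaggerate the effect. Where errors are shared, divide the age difference by h. Where they differ, apply T = (M − f)/h to each group separately. Bootstrap animals through both stages, and present raw and corrected rates.

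The pattern rests on limited human evidence, so confirm the fit in held-out monkey recordings.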